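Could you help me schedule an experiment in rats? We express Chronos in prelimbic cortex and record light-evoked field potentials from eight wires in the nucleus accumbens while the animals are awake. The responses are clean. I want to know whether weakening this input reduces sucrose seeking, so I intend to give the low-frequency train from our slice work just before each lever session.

Before any lever sessions, establish that your train weakens this input in awake rats. Slice recipes carry over to some preparations and do almost nothing in others. With mouse orbitofrontal stimulation, for instance, expect dorsomedial striatal responses to stay near control levels after 5 Hz or theta-burst, yet fall sharply after minutes at 60 Hz. That evidence is thin and labs disagree, so your rats must settle the choice.

1. Assign rats to your train, alternatives within the opsin's frequency limit, or test pulses only.
2. Probe at 0.2 Hz for 30 minutes on each side of induction.
3. Measure peak-to-peak amplitude over the 100 ms following each pulse. Retain wires whose baseline responses significantly exceed the preceding 100 ms.
4. For each minute, compute 100 × amplitude / mean baseline amplitude.
5. Average within rats, subtract the controls' change to remove drift, and report a confidence interval.

Take forward only a train that produces depression. If you try 60 Hz, track locomotion, since slowing afterward could masquerade as reduced sucrose seeking.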